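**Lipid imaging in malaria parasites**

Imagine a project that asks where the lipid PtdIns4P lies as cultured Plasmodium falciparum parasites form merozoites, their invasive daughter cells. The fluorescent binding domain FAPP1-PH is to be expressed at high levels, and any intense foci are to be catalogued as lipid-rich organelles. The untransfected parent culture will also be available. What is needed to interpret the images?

A probe can create its own target. In cultured RH Toxoplasma tachyzoites, high FAPP1-PH expression often produces a labelled knot of vesicles bearing dense granule secretory cargo. Whether Plasmodium responds alike is an open question, but if so, the catalogue would include artefacts. Stain a Plasmodium dense granule protein and score its clustering in about 50 bright, 50 dim and 50 parental parasites of matching stage. If rates agree, keep the probe. If they increase with brightness, exclude those foci, try dim cells or the weaker binder GOLPH3, and score again.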